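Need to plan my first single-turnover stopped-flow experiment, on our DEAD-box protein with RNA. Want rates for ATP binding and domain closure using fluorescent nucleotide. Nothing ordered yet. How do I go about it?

I'd start with mantATP and measure binding first. Mant reports its local environment, so assigning a phase to domain closure will probably need FRET labels across the two RecA domains.

1. Order mantATP, mantADP, ATP and an HPLC-purified, unstructured RNA of 10 to 20 nucleotides. Choose 3'-mant-2'-deoxyATP if your protein accepts it, since mixed isomers can add phases.
2. Try 25 mM HEPES pH 7.5, 100 mM potassium acetate, 5 mM magnesium acetate and 1 mM DTT at 25 °C. Budget a few milligrams of nucleotide-free protein.
3. Check that RNA stimulates mantATP hydrolysis, and find the saturating RNA concentration.
4. Excite tryptophan at 290 nm, or mant directly at 355 nm, with a 400 nm long-pass emission filter.
5. Mix 0.5 µM protein with 5 to 100 µM mantATP (final concentrations), with and without RNA. Average five shots and run protein-free blanks.
6. Plot observed rates against concentration. A line gives the association rate constant as its slope and an apparent off rate as its intercept. Saturation suggests a conformational step.

Those conditions allow repeated turnover. For true single turnover, put protein in excess, perhaps 10 µM against 1 µM mantATP, though weak binding may demand more. Practise with mantADP, which usually binds more tightly and avoids hydrolysis, and get its Kd with RNA (intercept divided by slope). Keep protein well above that Kd, because the fluorescence drop on product release can cancel a small rise from a conformational change. If you can't, test whether another analog's diphosphate, such as deac-aminoADP, binds more tightly.

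If you see a slow phase, try mantATPγS, checking that it isn't hydrolysed during the trace. A phase that persists probably precedes cleavage.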